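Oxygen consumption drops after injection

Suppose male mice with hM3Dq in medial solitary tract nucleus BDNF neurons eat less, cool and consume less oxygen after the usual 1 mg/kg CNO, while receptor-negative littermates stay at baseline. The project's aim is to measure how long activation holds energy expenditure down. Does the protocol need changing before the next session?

Calorimeters calculate expenditure from gas exchange, and activating these neurons with about 1 mg/kg CNO lowers it, along with body temperature. This complicates claims about feeding or fuel use, which call for an effective dose that spares both measures. Here, however, reduced expenditure is the subject, so the high dose is appropriate whether the decline precedes reduced eating or follows it. A sparing dose would leave nothing to time. Keep the dose and controls as they are, and record each session through to recovery.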